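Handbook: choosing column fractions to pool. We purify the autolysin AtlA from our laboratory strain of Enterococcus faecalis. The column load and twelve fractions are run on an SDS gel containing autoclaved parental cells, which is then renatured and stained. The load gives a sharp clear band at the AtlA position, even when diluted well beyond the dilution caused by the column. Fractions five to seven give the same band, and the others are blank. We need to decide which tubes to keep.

A clear band forms only where enough wall material is lost from the gel. A weak hydrolase can therefore go unseen on normal walls, probably because their cross-links hold the cut pieces together. Searching for such an enzyme calls for a less cross-linked derivative of the same strain, with and without its wall polymers. Here, even the diluted load clears parental cells, so the usual gel is sensitive enough.

1. Compare each fraction with the load on the same gel. The load shows that refolding worked and marks the expected position.
2. Run fractions five to seven on an ordinary protein-stained gel, because clearing says little about purity.
3. Pool those that are acceptably clean. Leave out the blank fractions, since a useful amount of active AtlA would have shown on this substrate.
4. Run the pool beside the load, again on parental cells, to confirm that activity survived handling.
5. Record the other fractions as having no detectable AtlA activity, because this gel cannot exclude other hydrolases.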